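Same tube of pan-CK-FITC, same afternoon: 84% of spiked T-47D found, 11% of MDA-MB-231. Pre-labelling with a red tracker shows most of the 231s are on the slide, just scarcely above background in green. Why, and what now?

Your direct conjugate is almost certainly too dim for the little keratin these cells have. MDA-MB-231 is mesenchymal-like and has much less keratin 8, 18 and 19 than luminal T-47D. Your T-47D result shows the antibody works, and the tracker shows that you're mostly losing the 231s at detection.

I'd first switch to indirect staining, so that several fluorescent secondaries bind each primary. Pooling more direct conjugates may still leave the cells too faint. Check that your clones cover 8, 18 and 19, since C11 alone misses 19. Try unlabelled CK3-6H5, AE1 and AE3 at 5 µg/mL for 30 minutes, wash, then add Alexa 488 anti-mouse IgG1 at 10 µg/mL for 20 minutes. Use a non-IgG1 CD45, such as the IgG2a clone 5B1, because the secondary would turn leukocytes green with HI30 or J33. If needed, leave the primaries overnight at 4°C, or use Alexa 647 to avoid green autofluorescence.

Compare old and new stains on tracker-labelled 231s in donor leukocytes, with a tracker-only slide to check bleed-through and a no-primary control. Set exposure on the 231s and the threshold on unspiked donor blood, because simply lowering the cutoff will bring in false positives. Score keratin blind to the tracker, then calculate the fraction of tracked cells you detected. Expect to miss some even with amplification.

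If they're still too faint, add vimentin, which is strong in 231s. Leukocytes express it too, so exclude them with CD45 and CD66b, and endothelial cells with CD31, again avoiding mouse IgG1. In patients, keep vimentin-only cells as separate candidates until confirmed genetically. Carry on reporting recovery for both lines, as T-47D alone flatters the assay.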